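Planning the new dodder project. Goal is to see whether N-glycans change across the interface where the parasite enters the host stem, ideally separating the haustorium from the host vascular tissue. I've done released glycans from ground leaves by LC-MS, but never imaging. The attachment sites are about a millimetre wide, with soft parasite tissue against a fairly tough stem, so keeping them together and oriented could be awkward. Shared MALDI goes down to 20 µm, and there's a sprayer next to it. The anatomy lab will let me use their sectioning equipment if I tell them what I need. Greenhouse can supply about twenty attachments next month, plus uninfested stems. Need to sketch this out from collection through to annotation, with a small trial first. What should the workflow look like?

I'd use formalin-fixed paraffin sections, an acidic PNGase and CHCA. Wax holds soft and tough tissue together well, and fresh-frozen plant sections can give few or no N-glycans, possibly because unfixed glycoproteins wash away. Allocate four attachments to the trial and keep the rest for comparisons, with uninfested stems matched for age and position.

Cut about 5 mm of stem with the dodder still attached, photograph it and ink one end. Fix immediately in 4% formaldehyde with gentle vacuum infiltration, then overnight at 4 °C. Pre-embedding in agarose helps preserve orientation. Ask the anatomy lab for slow dehydration and wax infiltration over several days, then serial 8 to 10 µm sections transverse to the host stem. Stain every fifth with toluidine blue to find where the haustorium meets the vasculature. Mount its neighbours on polylysine-coated ITO slides, if your instrument needs conductive ones. If the stem tears, soak the block face in ice water, with CMC-embedded cryosections of fixed tissue as the fallback, checked against a paraffin control.

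Bake for an hour at 60 °C, dewax, rehydrate and retrieve in citraconic buffer at pH 3 for about 30 minutes in a steamer. Dry directly in a desiccator, skipping the usual water exchange so that the section stays acidic for the enzyme. Spray PNGase H+ near pH 2.6, because PNGase F misses core α1,3-fucosylated glycans. Incubate in a humid chamber at 37 °C for two hours initially, then spray CHCA at 7 mg/mL in 50% acetonitrile with 0.1% TFA. Acquire in positive mode over m/z 900 to 2500.

In the trial, check adhesion first, then compare 50 and 20 µm pixels, including an enzyme-free section and a horseradish peroxidase spot as controls. The benefits of fixing and of skipping the water exchange may not hold in every lab or tissue, so confirm your glycan yield and compare rinsed with unrinsed slides. Expect to resolve the haustorial body, while individual searching hyphae will give mixed pixels.

Annotate mainly sodium adducts against your own LC-MS list from both species, excluding hexose and pentose ladders, and confirm key compositions by MS/MS. Stain the imaged sections afterwards and draw regions from the anatomy, since the two plants will share most glycans. Treat each host plant as one replicate.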